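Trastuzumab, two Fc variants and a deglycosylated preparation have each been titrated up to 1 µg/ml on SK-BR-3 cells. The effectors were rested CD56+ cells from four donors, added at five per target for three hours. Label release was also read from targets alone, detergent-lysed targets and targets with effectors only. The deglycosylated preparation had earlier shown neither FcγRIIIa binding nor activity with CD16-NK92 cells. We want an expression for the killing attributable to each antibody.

Targets leak label unaided, so first define specific lysis as L = 100 × (sample − spontaneous)/(maximum − spontaneous).

Effectors contribute natural killing, B. At concentration c, the parent adds A(c) and the deglycosylated preparation adds R(c):

L(parent) = B + A(c)

L(deglycosylated) = B + R(c)

Their difference is A(c) − R(c), which equals A(c) only if R(c) is zero. The earlier negative tests cannot establish that, because primary cells respond to roughly a hundredth of the antibody that NK92 cells need. Expect the deglycosylated curve to lie about 200-fold rightward, reaching around 40% of parental lysis by 1 µg/ml. The difference could then understate A by up to about 40%.

At c = 0, however, both antibody terms vanish. Effectors plus targets therefore measure B, and each antibody's contribution is L(c) − B, calculated within each donor.

Fit four-parameter logistic curves to these values, then compare log EC50 differences and maximum ratios. If R has no plateau, report its top-dose value and the shift at equal lysis.

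The cause of R is unsettled. Weak Fc contacts may cooperate, but 1/200, or 0.5%, glycosylated contaminant would give a similar shift, so check purity.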